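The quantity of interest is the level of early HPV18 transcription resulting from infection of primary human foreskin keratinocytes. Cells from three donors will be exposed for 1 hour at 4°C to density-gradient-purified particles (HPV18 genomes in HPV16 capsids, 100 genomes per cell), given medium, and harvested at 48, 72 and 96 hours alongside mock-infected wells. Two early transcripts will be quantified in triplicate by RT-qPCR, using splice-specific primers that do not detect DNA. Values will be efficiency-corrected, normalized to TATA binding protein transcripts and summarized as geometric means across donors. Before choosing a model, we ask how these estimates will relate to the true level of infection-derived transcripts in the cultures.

Let's list what the exposed wells receive that the mocks don't: particles, plus anything that purifies with them. Could unpackaged viral DNA be transcribed? Its spliced RNA would pass our primers, and the mocks would not cancel it. However, the gradient removes most free DNA, and primary keratinocytes take up and express naked DNA very poorly without a transfection reagent. It would have to rival delivery by capsids specialised for that job, which is unlikely. Spliced RNA from the producer cells is similarly improbable, since it must survive purification and at least two days in culture.

Now we look at the denominator. Dividing by TATA binding protein transcripts cancels RNA input, provided infection doesn't shift their abundance. With modest early viral expression, we expect any shift to be small. Efficiency correction handles amplification differences, while any difference in reverse transcription between targets should be a roughly constant factor that cancels when we follow one transcript over time.

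So we can model these estimates as proportional to the true infection-derived transcript levels, with ordinary noise and no substantial systematic bias expected. They are relative averages over all cells in the culture, and a log-scale model with a donor effect suits them.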